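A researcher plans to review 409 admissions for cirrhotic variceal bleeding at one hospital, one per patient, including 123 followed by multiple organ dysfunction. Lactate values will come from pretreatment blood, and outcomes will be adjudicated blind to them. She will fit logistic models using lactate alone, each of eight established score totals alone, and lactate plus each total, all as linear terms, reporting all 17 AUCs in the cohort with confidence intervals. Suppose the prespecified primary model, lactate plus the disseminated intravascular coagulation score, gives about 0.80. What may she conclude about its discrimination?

An AUC of 0.80 means that a randomly chosen patient who developed multiple organ dysfunction receives a higher predicted risk than one who did not about 80% of the time. With 123 events and 286 non-events, the 95% confidence interval should be roughly 0.75 to 0.85.

The model is fitted and evaluated on the same patients, so could overfitting account for much of that performance? This depends on how much freedom it has to follow noise. Here there are two linear predictors, giving about 60 events for each, and the score's internal weights are already fixed. Because the AUC depends only on ranking, the fit effectively tunes just one quantity, the weight of lactate relative to the score. The resulting optimism is probably around 0.005 or less, far smaller than the sampling uncertainty, and a bootstrap correction would barely move the estimate. The primary model was also prespecified and all 17 results will be reported, so she has not picked a lucky winner. Pretreatment sampling and blinded adjudication further support taking the figure at face value.

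She may conclude that lactate plus the disseminated intravascular coagulation score discriminates well between patients who do and do not develop multiple organ dysfunction in this hospital's population with cirrhotic variceal bleeding, with an AUC of about 0.80 and a confidence interval of roughly 0.75 to 0.85.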